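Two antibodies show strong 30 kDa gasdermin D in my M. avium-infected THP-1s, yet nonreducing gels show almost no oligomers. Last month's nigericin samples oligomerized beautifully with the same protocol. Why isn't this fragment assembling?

My best bet is that much of your signal isn't the usual pore-forming fragment. Mycobacteria-infected THP-1 cells can give two GSDMD bands only 1 to 2 kDa apart, with just the upper matching that fragment. Different antibodies can recognize both, so neither size nor agreement tells you which you have. M. avium is also a fairly weak inflammasome activator, so strong cleavage deserves checking.

I'd work through the possibilities in this order:

1. The cells made a different fragment. Run 20 µg on a long 12% Bis-Tris gel beside THP-1 cells given 100 ng/mL LPS for four hours, then 20 µM nigericin for 30 minutes. Expose briefly and quantify only the band that co-migrates with this reference, mixing the two lysates in one lane if alignment is unclear. Check both antibodies' epitopes, then probe with one specific for the Asp275 cleaved end. A shifted band that lacks this epitope and resists 20 µM VX-765 points to another protease. The lower band's activity is unknown, so call it unassigned rather than inactive. Mass spectrometry can map the cut if needed.

2. Cleavage happened in the tube. THP-1 proteases, including elastase and cathepsin G, can produce fragments near 30 kDa. Lyse parallel wells in your usual buffer and directly in hot SDS buffer. If the band disappears with hot SDS, use that method from now on.

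3. Oligomers formed but you lost them. Infection kills cells gradually, and those with pores detach, unlike the synchronous nigericin response. Collect floaters, precipitated supernatant and the insoluble pellet at several times. Omit reducing agents, add 20 mM N-ethylmaleimide at lysis, and transfer the stacking gel too.

4. The fragment is authentic but assembly is restrained. Efficient pore formation depends on oxidative conditions and Cys191 palmitoylation, which infection could alter. Pursue this last, by checking whether the fragment stays cytosolic on fractionation and whether infection suppresses nigericin-induced oligomers despite equal amounts of the co-migrating band.

For the next run, combine the lysis comparison with a fresh nigericin control, since last month's result doesn't validate today's reagents. Even the correct band shows only cleavage, so measure propidium iodide uptake in matching wells, ideally including GSDMD knockouts. Nonreducing SDS gels mainly preserve disulfide-linked species, so they can miss real pores. If you find GSDMD-dependent uptake, trust that and look for the oligomers by native PAGE or crosslinking.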